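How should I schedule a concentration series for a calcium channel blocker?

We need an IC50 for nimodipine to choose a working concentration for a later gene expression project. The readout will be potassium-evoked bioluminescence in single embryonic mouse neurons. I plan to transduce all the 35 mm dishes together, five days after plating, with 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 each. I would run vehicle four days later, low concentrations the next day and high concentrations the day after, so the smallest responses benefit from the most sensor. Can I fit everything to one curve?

That schedule could give you a convincing inhibition curve even with an inactive compound. With your viral dose, Orange CaMBI 110 goes from usable on day 4 to heavily aggregated on day 5. You see the aggregates as fluorescent dots, and dotted neurons put out little light and stop responding to stimulation. The mechanism is still an open question, but your fit would credit the lost responses to nimodipine, and the error would pass into your next project.

Here is how I would run it.

1. Change the indicator to BRIC and the substrate to 100 µM diphenylterazine. With the same expression protocol you get no puncta, and the responses exceed those of even the diffuse Orange CaMBI 110 cells. That leaves more range for measuring partial block.
2. Keep expression time equal across concentrations. Put vehicle dishes in every session and shuffle the order. If you need several sessions, stagger plating and transduction.
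3. If you can't change indicators, make every session fall on day 4 after transduction, and use furimazine at 100 µM. Don't assume that cutting the virus will buy you extra days.
4. With Orange CaMBI 110, screen the cells by fluorescence and remove the dotted ones before you look at responses, even on day 4. Report the percentage removed at each concentration. Never filter on a flat trace, because real block can flatten a trace too.
5. Give each dish the same drug preincubation, record a baseline, and take potassium to about 30 mM final.
6. Calculate each retained cell's fractional increase over baseline, average within dishes, and normalize to that session's vehicle. Fit those values against concentration, using several independent cultures.

If an Orange CaMBI 110 batch turns out faint and widely dotted, replace it without giving it another day. Since you haven't transduced yet, drop the three-day sequence and run the series with BRIC.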